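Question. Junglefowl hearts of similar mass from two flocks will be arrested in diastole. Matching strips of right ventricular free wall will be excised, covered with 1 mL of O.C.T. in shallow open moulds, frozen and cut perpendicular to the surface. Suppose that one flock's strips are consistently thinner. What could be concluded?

Model answer. Thin tissue frozen with plenty of watery medium raises the possibility of mechanical damage. In whole hearts of small birds, a single stroke volume can split the right wall, so only half is injected. The medium probably expands within a chamber whose wall has frozen stiff.

For that to happen, the wall must enclose the medium. These strips enclose nothing, and the O.C.T. is free to rise in the mould, so its volume cannot distend or burst them.

The result can be read in the ordinary way. Given adequate sampling, one flock has a thinner right free wall at that site under this preparation, although the reason for the difference remains open.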